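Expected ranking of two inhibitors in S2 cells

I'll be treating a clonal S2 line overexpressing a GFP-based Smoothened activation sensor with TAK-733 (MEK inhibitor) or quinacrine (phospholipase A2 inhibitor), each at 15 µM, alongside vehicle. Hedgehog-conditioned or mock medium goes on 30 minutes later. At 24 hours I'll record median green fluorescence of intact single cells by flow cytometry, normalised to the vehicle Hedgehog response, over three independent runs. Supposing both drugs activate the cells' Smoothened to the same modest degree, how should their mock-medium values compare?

Equal activation of Smoothened would give equal readings only if the green signal came from the sensor alone and tracked activation similarly under both drugs. An overexpressed sensor might respond differently from the native protein, and a day of treatment could alter cell size or sensor abundance. These effects could shift a modest signal somewhat, but a clonal line and gating on intact single cells limit the variation, and neither effect gives a firm reason to rank one drug higher.

The chemistry of quinacrine does give such a reason. It is a fluorescent acridine that absorbs blue light and emits in the green, overlapping the GFP channel. Although 488 nm lies on the tail of its absorption, it is also a membrane-permeant weak base that becomes trapped in acidic vesicles and binds nucleic acids. After 24 hours at 15 µM, its concentration in those vesicles can exceed that in the medium by orders of magnitude. It needs only to rival a modest increase in sensor fluorescence to change the ranking, and this much loading is likely to exceed that comfortably. TAK-733 has no comparable green fluorescence.

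The planned analysis does not remove this contribution. Intact cells are precisely the ones that retain the dye, a brief wash will not empty them, and normalising to the vehicle Hedgehog response merely rescales the added signal. It would recur in all three runs.

Quinacrine should therefore give a clearly higher mock-medium value than TAK-733, possibly above the vehicle Hedgehog response itself, while TAK-733 shows only the modest rise. The excess would reflect drug fluorescence. Parental S2 cells lacking the sensor should be treated and measured identically to estimate that background. If it dominates, subtraction will be unreliable, and the drugs should be compared by a non-fluorescent readout, such as the phosphorylation shift of Smoothened on an immunoblot.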